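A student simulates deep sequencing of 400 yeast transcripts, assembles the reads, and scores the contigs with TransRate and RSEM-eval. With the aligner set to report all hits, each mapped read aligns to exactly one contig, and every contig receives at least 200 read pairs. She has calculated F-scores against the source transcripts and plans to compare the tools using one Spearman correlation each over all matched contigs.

Each mapped read has only one contig to go to, and every contig is well supplied with reads.

**1. When can a single correlation per scorer mislead?**

It can mislead when contigs compete for reads. An accurate contig contained in a longer one may lose them all during probabilistic assignment and get a bottom score. Many such contigs can determine which tool leads, so the comparison then has to be reported both with and without the bottom-scored rows.

**2. Could that be happening in her assembly?**

No, because no reads are shared, so no contig can have lost its support to another. Any low score here reflects the tool's judgement of a contig on its own reads, which is what she wants to test. Those rows belong in the analysis.

**3. How should she proceed?**

She should follow her plan, correlating each score with F across all matched contigs and using average ranks for ties. She should report the contig count, both coefficients, and their difference with a paired bootstrap interval. A second, filtered comparison is unnecessary.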